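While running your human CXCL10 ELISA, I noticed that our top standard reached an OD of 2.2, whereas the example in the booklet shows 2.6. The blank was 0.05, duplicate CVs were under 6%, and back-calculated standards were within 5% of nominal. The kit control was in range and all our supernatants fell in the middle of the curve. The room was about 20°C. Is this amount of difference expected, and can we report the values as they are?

Yes, that difference is expected, and you can report the values as they are. The booklet curve is only an example, and a top standard of 2.2 rather than 2.6 is well within normal variation between runs. Absolute OD shifts with temperature, development time, reagent lot and plate reader, and a room at 20°C may have slowed colour development slightly.

Your samples are read against standards on the same plate, so both experienced the same conditions. The measures that establish validity all look good: the blank is low, duplicates agree, standards back-calculate within 5% and the kit control is in range. Your supernatants also fall in the middle of the curve, where quantification is most reliable. Just use this plate's curve and apply any dilution factor, with no rescaling to the booklet.

For future plates, let the reagents reach room temperature, keep the substrate time consistent and run fresh standards each time. If you will compare results across plates, include a single-use aliquot of pooled supernatant on each to track agreement.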